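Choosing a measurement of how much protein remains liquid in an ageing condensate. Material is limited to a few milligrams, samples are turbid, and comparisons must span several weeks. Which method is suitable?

Use quantitative direct-excitation carbon NMR under magic angle spinning. Turbidity doesn't matter, and a few milligrams of carbon-13 labelled protein can supply the whole series.

1. Pack a sealed 3.2 mm rotor and weigh it each session to catch drying.
2. Spin gently, around 5 kHz, at a fixed, calibrated temperature. Store it at that temperature between runs.
3. Use a 90 degree pulse, no NOE and a delay of five times the longest T1, often 10 to 15 seconds for aliphatics. Recheck T1 as the sample ages.
4. Record with high-power decoupling for the total, then with low-power decoupling for the sharp, mobile component. Their ratio estimates the mobile fraction.

INEPT and CP help identify what is mobile or rigid, but their intensities are not populations. INEPT can even rise over weeks despite accumulated solid, probably because the remaining liquid protein tumbles faster. Not every condensate does this, so check linewidths and T2 in yours. Flexible tails on fibrils also count as mobile, so confirm liquidity with FRAP or diffusion measurements at a few ages.

If you have no labels, or spinning perturbs the droplets, follow solution proton NMR integrals in a sealed 3 mm tube against an external standard, accepting that very viscous liquid may be undercounted. Without NMR, dilute small aliquots into conditions that dissolve fresh droplets, centrifuge, and assay the supernatant for the reversible fraction.

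Freeze a day-zero aliquot for comparison by mass spectrometry at the end, because proteolysis can masquerade as liquid protein.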